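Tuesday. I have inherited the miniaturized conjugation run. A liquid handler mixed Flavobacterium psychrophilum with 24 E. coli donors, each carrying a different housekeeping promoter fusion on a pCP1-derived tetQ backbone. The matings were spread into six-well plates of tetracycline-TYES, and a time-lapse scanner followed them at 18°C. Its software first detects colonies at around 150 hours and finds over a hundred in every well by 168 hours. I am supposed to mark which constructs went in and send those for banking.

Every well passes, but would a well without plasmid pass too? Those hours fall on days 6–7, when this species can throw up hundreds of plasmid-free colonies on tetracycline-TYES. The scanner counts them as readily as real transconjugants, so I cannot mark anything yet.

The most useful change is the marker. I will swap the tetQ coding region for aac(6′)-aph(2″) under the same expression signals, starting with one construct, and pour wells with 10 µg/mL gentamicin. Each run also needs a mating with plasmid-free donor, at identical density on identical agar.

I expect real colonies at about 72–96 hours and an empty control well. That expectation rests on one strain and medium, so the pilot must show it in our format. I will pick while the control is clear, restreak next to the parent, and extract plasmid before banking. Direct PCR could just detect donor DNA.

I could screen the existing wells, but may find nothing. Even zero positives in 30 random picks would only put the true fraction below about 10%, with 95% confidence.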